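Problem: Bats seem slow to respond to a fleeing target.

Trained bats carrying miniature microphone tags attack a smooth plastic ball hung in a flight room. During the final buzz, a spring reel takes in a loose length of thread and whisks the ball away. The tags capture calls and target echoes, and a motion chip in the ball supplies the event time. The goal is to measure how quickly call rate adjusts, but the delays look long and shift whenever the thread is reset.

A delay read straight from the chip charges the bat for time spent tightening thread and twisting the ball. Neither does much to a sphere's echo, and together they may last as long as the true reaction.

Retime the attacks from the tag audio. Filter to the call band, extract the envelope following each call, and display these side by side. Range equals echo delay times half the speed of sound, which is about 343 m/s in room air. When the ball outpaces the bat, its track falls and then rises in a sharp V. Measure call-interval changes from the bottom of that V. If the ball never outpaces the bat, use the first abrupt change in slope.

Keep the chip for rating the tug, using root-mean-square acceleration over 500 ms from the first transient, after removing gravity.

Do not borrow a fixed correction from underwater rigs. Measure the lead in your room and inspect the echoes during it, because an earlier change in strength or slope could give the bat an earlier cue.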